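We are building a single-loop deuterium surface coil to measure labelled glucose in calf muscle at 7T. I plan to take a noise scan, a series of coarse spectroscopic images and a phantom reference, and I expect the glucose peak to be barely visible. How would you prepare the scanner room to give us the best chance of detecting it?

Plan to cut the lighting at its main breaker. Lighting can add deuterium receive noise, and the breaker reduces it, while the wall switch probably leaves some. This comes from one 7T room with a head coil, so treat it as something to watch for with your loop.

Get facilities' approval, confirming that oxygen monitoring, ventilation, intercom and emergency lighting stay available. Warn your volunteer, close the RF door and ensure you can monitor them in darkness. Restore the lights before they come out, but keep the breaker off for noise, calf and phantom scans alike.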